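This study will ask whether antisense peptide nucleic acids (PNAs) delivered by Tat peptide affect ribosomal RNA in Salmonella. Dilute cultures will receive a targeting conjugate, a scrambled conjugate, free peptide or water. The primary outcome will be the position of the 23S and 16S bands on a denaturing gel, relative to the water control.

Band positions will be scored only in RNA prepared by lysozyme digestion, RLT buffer and column cleanup. Hot formamide is excluded because it shifts both bands in dilute Salmonella given 10 μM Tat-PNA, whether targeting or scrambled, while lysozyme and RLT leave them normal. That shift could be mistaken for a treatment effect.

Water and free peptide samples look normal even with formamide, so they will not suffice as evidence of extraction quality. We will extract all four arms with lysozyme and RLT and inspect each conjugate, at its working dose, beside the controls on one gel.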